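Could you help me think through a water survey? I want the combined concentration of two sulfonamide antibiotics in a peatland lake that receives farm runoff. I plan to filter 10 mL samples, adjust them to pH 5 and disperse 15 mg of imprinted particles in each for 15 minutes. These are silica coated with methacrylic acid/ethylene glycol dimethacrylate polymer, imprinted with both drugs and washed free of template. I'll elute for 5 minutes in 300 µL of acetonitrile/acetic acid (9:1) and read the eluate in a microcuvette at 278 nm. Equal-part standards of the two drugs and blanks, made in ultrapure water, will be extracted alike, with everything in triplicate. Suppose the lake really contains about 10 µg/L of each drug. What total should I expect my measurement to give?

Let's start with what the cuvette sees, which is anything in the eluate that absorbs at 278 nm. At 20 µg/L combined, our 10 mL contains 0.2 µg of drug. Complete recovery into 300 µL gives about 0.67 mg/L, and thus an absorbance of roughly 0.05 over 1 cm.

Now we put the lake water beside that. Peatland water commonly holds tens of milligrams of dissolved organic carbon per litre, largely aromatic humic and fulvic material that passes through a filter. Its absorbance at 278 nm might be roughly 0.3–1 before extraction. With our 33-fold concentration, recovering just 0.15–0.5% of that absorbing material would equal the entire drug signal.

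Can imprinting exclude it that well? It creates some preferred sites, but the surrounding polymer still binds organic matter through hydrophobic contacts and hydrogen bonds. Charge repulsion at pH 5 and poor humic solubility in acetonitrile will help, but we have no selective wash, and smaller fulvic components can follow the drugs into the acidic eluent. Even 1–5% carryover would add roughly 40–700 µg/L of apparent drug. Competition for binding sites could lower true recovery, but losing all the drug would remove only 20 µg/L from the result.

If the lake contained no sulfonamides, we would therefore probably still get a substantial reading. Our ultrapure blanks and standards contain none of this background, and good spike recovery would not expose it either.

We should expect a total well above the true 20 µg/L, plausibly several times to tens of times higher, with the exact value unpredictable from these details. To measure the drugs, we should separate the eluate by HPLC, preferably with tandem mass spectrometry and labelled internal standards. Extracting comparable drug-free peat water would show how large the interference is, but the direct 278 nm reading should not be reported as sulfonamide concentration.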